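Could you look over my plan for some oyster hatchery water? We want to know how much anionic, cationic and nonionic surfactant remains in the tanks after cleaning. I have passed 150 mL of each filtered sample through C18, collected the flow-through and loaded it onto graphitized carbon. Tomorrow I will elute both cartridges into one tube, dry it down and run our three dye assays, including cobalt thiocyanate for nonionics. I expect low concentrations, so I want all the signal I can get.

Collecting everything in one tube is the natural way to seek more signal, but it could erase your cationic reading. C18 mainly recovers anionics and carbon mainly recovers cationics, with nonionics on both. Once reunited, anionics mask cationics from the dye, and a severalfold excess can hide them completely. Cationics also inflate the nonionic reading.

Elute each cartridge into its own vial with 8 mL of acetonitrile. Dry under nitrogen and redissolve each residue in a measured volume of ultrapure water, about 4 mL. Run all three assays on both extracts, because the separation is incomplete, and include a procedural blank for each cartridge.

Convert the blank-corrected absorbances to concentrations. Only then add them, using (C₁V₁ + C₂V₂)/150 mL for each class, where C and V are each extract's concentration and redissolved volume.

Before declaring a tank clean, spike a replicate of each extract with cationic standard. Poor recovery suggests remaining masking. Also carry a mixed standard in salt water through the procedure, since extraction may miss half or more of the cationics.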